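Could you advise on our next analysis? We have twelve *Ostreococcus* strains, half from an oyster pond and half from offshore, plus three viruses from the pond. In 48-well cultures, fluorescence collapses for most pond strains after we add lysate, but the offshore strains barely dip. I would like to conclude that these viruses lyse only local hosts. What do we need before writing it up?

First find out whether your offshore strains clear in soft agarose. If they are merely less susceptible, wells could be hiding around half of their plate positives, enough to erase your geographical pattern. Evidence for that proportion is limited, so your own comparison must decide.

Set up all twelve in both formats, as an occasional pair lyses only in liquid. Use common starters and lysates under identical light and temperature. Pour exponentially growing cells in 0.15% agarose, apply two 3 µl drops per virus, and grade clearing a week later, noting faint spots too. Seed wells with roughly 10^6 cells and 10^7 particles per ml, and examine fluorescence relative to controls across fifteen days.

Also compute ln(final/initial particle concentration), since those barely dipping cultures may produce virus. Check increases by titration on the isolation host against a cell-free control. For mismatches, dilute the lysate serially and look for individual plaques as evidence of propagation.

Present plates, wells and production separately. An offshore strain that repeatedly clears only on plates shows assay-dependent lysis, and your conclusion would have to change.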